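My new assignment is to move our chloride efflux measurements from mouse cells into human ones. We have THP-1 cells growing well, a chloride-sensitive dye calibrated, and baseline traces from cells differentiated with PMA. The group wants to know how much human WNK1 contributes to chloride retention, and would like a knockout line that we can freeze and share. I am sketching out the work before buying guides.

Most people would edit ordinary THP-1 cells directly. However, WNK1 loss promotes NLRP3 activation, and in immortalized mouse macrophages this probably kills nulls during cloning. Chloride measurements need no inflammasome, so I will start with NLRP3-deficient THP-1 cells, confirming that LPS plus nigericin releases no IL-1β. I will then target WNK1, screen 30–40 clones, and compare verified nulls with control clones of that parent. I am extrapolating from thin mouse evidence, so I will also edit ordinary cells and see whether their null yield is lower.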